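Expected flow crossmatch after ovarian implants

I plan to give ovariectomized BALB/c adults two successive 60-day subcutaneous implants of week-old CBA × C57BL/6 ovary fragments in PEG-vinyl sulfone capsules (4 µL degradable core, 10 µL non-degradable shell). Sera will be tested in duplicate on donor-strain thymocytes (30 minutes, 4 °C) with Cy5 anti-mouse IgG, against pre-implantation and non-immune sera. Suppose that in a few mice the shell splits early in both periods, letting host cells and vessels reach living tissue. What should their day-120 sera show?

Once host cells and vessels pass through a split shell, the fragment behaves much like an unencapsulated allograft. BALB/c mice are H-2d and the donor tissue is H-2k/b, so it presents two foreign MHC haplotypes plus minor antigens. Donor antigen reaches the draining nodes, where B cells receive T-cell help and switch to IgG, typically within a few weeks. The second breached implant then acts as a booster.

One concern is that this pairing, with so little young tissue, might elicit too little antibody even without protection. That would require two exposures to living, vascularized, fully mismatched tissue to leave binding near background. Week-old ovary is not meaningfully privileged under the skin, inflammation raises its MHC expression, and BALB/c mice make good antibody responses. The F1 donor does not soften the mismatch, since neither parent is BALB/c. A modest primary response is plausible, but silence after boosting is unlikely.

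Early destruction of the second graft could also let antibody decline before sampling. Mouse IgG has a half-life of roughly a week, but long-lived plasma cells keep secreting for months, so a gap of six or seven weeks after rejection should not erase the signal.

Finally, most thymocytes are double-positive cells with low class I expression, which limits brightness. The mature single-positive minority expresses it well, however, and the scarcity of B cells keeps anti-IgG background low. This may yield a broad or two-peaked histogram, but should not conceal a boosted response.

The day-120 sera from these mice should therefore give a positive crossmatch, with donor-specific IgG raising Cy5 fluorescence clearly above both pre-implantation and non-immune sera. The magnitude will vary and may approach that produced by unencapsulated grafts, even if no living tissue remains at retrieval. Mice whose capsules stayed intact should remain near baseline.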